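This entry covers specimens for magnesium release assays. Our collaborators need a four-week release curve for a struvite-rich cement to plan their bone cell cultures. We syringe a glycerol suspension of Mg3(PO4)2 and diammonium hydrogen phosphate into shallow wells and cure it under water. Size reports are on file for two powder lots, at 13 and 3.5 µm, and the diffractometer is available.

1. Select the 13 µm lot. The finer lot reacts no further and can give dittmarite with barely any struvite, so the curve would describe the wrong material.
2. Apply this rule to shallow wells too, because water penetration apparently matters more than surface area even at small scales.
3. If dispensing is hard, combine coarse and fine lots 3:1, which eases flow at some expense of struvite.
4. Quantify both hydrates in cured spares, because these rules have been established for only one recipe.
5. Then measure release, reporting the composition alongside it so that collaborators can interpret the curve.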